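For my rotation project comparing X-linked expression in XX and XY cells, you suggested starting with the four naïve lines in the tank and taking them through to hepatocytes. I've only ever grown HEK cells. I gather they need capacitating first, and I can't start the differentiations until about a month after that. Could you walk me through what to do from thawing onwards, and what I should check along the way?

Plan on two weeks of recovery, ten days of capacitation, then your month of expansion. Practise on a spare line first, as these are less forgiving than HEKs.

Thaw quickly onto inactivated MEFs in the medium they were frozen from, probably PXGL, with 10 µM Y-27632 for 24 hours. Use 5% oxygen, feed daily, and split about 1:3 with Accutase every three to five days. Look for domed, KLF17-positive colonies. Check mycoplasma, identity and karyotype, and bank early.

To capacitate, remove the MEFs and plate on Geltrex, then switch to N2B27 with 2 µM XAV939. Colonies should flatten and lose KLF17 while retaining OCT4. Bank again, then expand all four lines in E8, passaging with EDTA. Avoid the alternative, XAF (XAV939, activin A and FGF2), where XX cells can lose XIST and X silencing sooner. This erosion happens in E8 too and may vary by line, so keep expansion short.

Use that month to check X inactivation, since incomplete silencing or erosion would inflate your XX expression. Do RNA FISH with H3K27me3 staining after capacitation and again before differentiating, looking for one XIST cloud overlapping an H3K27me3 domain, and one HUWE1 spot, in most XX nuclei. If clouds and domains are disappearing, return to your bank. Confirm that both Xs are still present.

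For hepatocytes, give 100 ng/ml activin A for three days, with 3 µM CHIR on day one. Aim for 80% SOX17-positive cells before continuing through hepatic specification and maturation, checking HNF4A and then albumin over roughly three weeks. Run XX and XY lines together in three independent rounds so that batch doesn't masquerade as sex.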